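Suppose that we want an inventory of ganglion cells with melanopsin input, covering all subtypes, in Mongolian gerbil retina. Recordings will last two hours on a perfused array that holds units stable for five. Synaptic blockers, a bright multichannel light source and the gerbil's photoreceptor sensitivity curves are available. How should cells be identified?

Rundown is the usual worry, but the session fits well inside the stable period. The harder problem is that isolating a response, as blockers would, obliges it to produce a signal alone, and assays with an additional obligation overlook real activity. T cells screened for multiplication against tumours, for example, can be rejected even though they kill those tumours.

Here the additional obligation is reaching spike threshold, which weak melanopsin currents probably cannot do. In mice, blockade with 10 s steps can detect only around a third of putative cells, probably mainly M1. Laboratories disagree, and gerbils may differ, but the inventory could omit whole subtypes.

Use two classifiers. Before drugs, interleave 10 s melanopsin-high and melanopsin-low steps, matched for gerbil cones and both saturating rods. Require greater late firing to the high spectrum without an equivalent onset difference. Then test under blockade. Check the suspected shortfall by comparing each yield with melanopsin immunostaining, and accept cells passing either test, since demanding both could discard nearly all of them.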